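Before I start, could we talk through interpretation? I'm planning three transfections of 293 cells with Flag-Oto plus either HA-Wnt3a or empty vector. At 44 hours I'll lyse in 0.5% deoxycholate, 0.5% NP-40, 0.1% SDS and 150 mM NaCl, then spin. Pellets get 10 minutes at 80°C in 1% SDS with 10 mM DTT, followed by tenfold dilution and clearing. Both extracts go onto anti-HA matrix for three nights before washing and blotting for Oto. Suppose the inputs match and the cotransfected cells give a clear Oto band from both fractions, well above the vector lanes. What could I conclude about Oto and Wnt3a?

Three nights on the matrix is what catches my eye, because that gives an overexpressed membrane protein plenty of time to stick to the beads or antibody. Could that produce your band? If so, Oto would also come down without HA-Wnt3a. Your vector samples contain the same amount of Oto and spend just as long on the same matrix, so they measure exactly that background. With the cotransfected lanes well above them, direct sticking doesn't explain the signal.

I'd conclude that Oto associates with Wnt3a in extracts of these cells, and that the association is recoverable from both the soluble and the initially insoluble material. The soluble result shows that it tolerates a fairly stringent detergent mix. The pellet extract has been through hot SDS and DTT, which breaks most complexes, so that band represents either an unusually resistant association or one that re-formed after dilution. As with any co-immunoprecipitation, the contact could be direct or through a partner, but you can reasonably report that Oto specifically co-precipitates with Wnt3a.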